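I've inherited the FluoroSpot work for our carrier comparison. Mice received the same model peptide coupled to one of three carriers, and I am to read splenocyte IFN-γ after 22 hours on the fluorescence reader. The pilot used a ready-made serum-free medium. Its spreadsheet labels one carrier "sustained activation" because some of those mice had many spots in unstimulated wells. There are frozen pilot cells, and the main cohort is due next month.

I should run the pilot cells in both the ready-made medium and base RPMI before committing the main cohort. Fluorescent detection still counts whatever the culture provokes, and one carrier could have primed cells against a medium ingredient. That could happen in just some recipients and leave the other groups clean.

I'll supplement RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual pyruvate and penicillin-streptomycin, leaving out serum, albumin and replacements. My 22 hours fit within its 24-hour limit. That arm's cell suspensions and peptide dilutions must use it too.

Every mouse gets unstimulated, irrelevant-peptide and matching-peptide wells in each medium, at 400,000 cells and 20 µg/mL peptide. I can't reuse the old counts as my comparator, because thawing might itself lower background.

If background recurs only in the ready-made medium and matching-minus-unstimulated counts survive in RPMI, I'll relabel it medium-dependent and move everyone to RPMI. Losing both signals would send me to viability and positive controls. Persistence in both media would leave activation possible but unproven. The evidence behind this concern is slim, so my own comparison must decide.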